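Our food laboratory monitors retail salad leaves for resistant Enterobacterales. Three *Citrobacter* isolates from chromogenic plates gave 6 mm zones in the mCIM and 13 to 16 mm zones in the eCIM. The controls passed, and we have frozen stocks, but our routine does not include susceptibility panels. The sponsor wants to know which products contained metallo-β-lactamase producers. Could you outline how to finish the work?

Hold off on naming products. Selective plates do not prove resistance, and the mCIM packs in so many cells that a feeble chromosomal serine enzyme can destroy the meropenem. EDTA may restore the zone by helping suppress those cells. That mechanism is inferred from little evidence, and its frequency is unknown, so take each isolate through this plan with known serine and metallo-β-lactamase (MBL) controls.

1. Give the sponsor the zones as provisional, with carbapenemase and class unconfirmed and further results pending. Keep handling the cultures as possible producers.
2. Run carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Accept the MBL reading where resistance and genotype agree. Keep susceptible, PCR-negative isolates under investigation, since real MBL producers can share that profile.
3. Repeat the mCIM using imipenem and imipenem-relebactam disks. This matters most, because it probes enzyme class directly. Relebactam should rescue the zone for the serine control and leave the MBL control unchanged. See which your isolate resembles.
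4. Remove growth from the EDTA test. Incubate a 10 µL loopful and a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks normally. This much EDTA probably inhibits the indicator, so replace the 5 mm rule with comparison against the controls.
5. Set EDTA and meropenem disks close together on each isolate's own lawn. Lack of synergy weighs against an MBL.
6. Run the mCIM on twofold inoculum dilutions, and measure MICs from 5 × 10^5 to 10^8 CFU/mL. Rapidly fading inactivation supports an inoculum effect, though true carbapenemases can show one too.
7. Sequence anything unresolved. Look for GES, IMI and missed IMP variants, and inspect read depth for extra copies of the chromosomal β-lactamase gene.

The follow-up zones have no validated cutoffs. Declare no isolate a false positive until inhibitor tests or sequencing support it.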